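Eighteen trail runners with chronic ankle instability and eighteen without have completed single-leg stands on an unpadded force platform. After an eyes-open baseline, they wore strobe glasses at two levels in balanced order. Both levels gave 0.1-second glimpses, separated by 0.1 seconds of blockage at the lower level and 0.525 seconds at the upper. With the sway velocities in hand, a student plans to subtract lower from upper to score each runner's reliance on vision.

That subtraction could wrongly suggest that the runners hardly use vision. Each cycle contains one glimpse, so frequency is 1 / (0.1 + blocked time), giving 5 and 1.6 Hz. The hidden fraction is then 1 − 0.1 × frequency, giving 50% and 84%. Upper minus lower thus combines added occlusion with slowed flicker. Expect healthy scores near zero, because sway plateaus by about half occlusion. Unstable ankles might score negative, though evidence for that is slight. Instead, compare each level separately with baseline, and check for the reversal with a two-sided group-by-level interaction test.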